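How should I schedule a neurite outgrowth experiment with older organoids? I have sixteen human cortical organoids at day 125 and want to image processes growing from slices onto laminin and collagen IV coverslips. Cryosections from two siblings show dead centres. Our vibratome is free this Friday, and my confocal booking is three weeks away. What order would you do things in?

Most people would cut on Friday and keep the slices in suspension so that the centres get oxygen. However, even a few days afloat can leave slices unable to stick to coated glass. Rebook the vibratome for about five days before imaging, and cut and plate in one sitting.

Put 0.1 mg/mL poly-D-lysine on the coverslips the night before. Next morning, rinse and dry them, apply your coating for an hour at 37°C, and rinse with saline. Embed your smaller organoids in 3% low-melt agarose and cut at 200–250 µm in ice-cold buffered saline. **Give the slices only 1–3 hours in the incubator, then plate them.** Add medium gently and refresh it after two days. Expect sprouting within about four.

You can live with the dead centres. They tend to fall out, leaving living rings that attach and grow.

This advice rests on limited qualitative evidence, and nobody has established an exact deadline. If a wait is unavoidable, first check attachment with fresh and held slices from the same batch.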